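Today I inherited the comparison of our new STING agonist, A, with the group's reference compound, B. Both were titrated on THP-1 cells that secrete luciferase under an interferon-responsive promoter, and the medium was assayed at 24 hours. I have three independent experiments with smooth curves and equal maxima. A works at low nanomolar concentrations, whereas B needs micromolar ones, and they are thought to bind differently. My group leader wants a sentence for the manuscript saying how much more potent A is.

Dividing these EC50 values only tells me the gap at 24 hours. Luciferase builds up in the medium, and a slower agonist's EC50 can keep falling long after a faster one's has almost settled. That can change the ratio by more than an order of magnitude within a day. Smooth curves and equal maxima would not warn me, and the different binding modes and working concentrations give me reason to check.

First, and most importantly, I need full curves at both 8 and 24 hours, with matched cell density, medium and solvent. I will extend the dilutions to cover a 100-fold shift and confirm that the 8-hour signal defines the top and bottom plateaus.

Second, I will compute R(t) = EC50_B(t) / EC50_A(t) at both times, and S = EC50(8 h) / EC50(24 h) for both compounds. Then R(24 h) / R(8 h) equals S_A / S_B. Each independent experiment gives one value of log(S_A / S_B), and I will test whether their mean differs from zero. If so, I will add times to learn whether the ratio flattens out.

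Third, I will blot for phosphorylated STING over the first several hours, normalizing to a loading control. Each compound goes in at its own EC80, recorded as defined at 24 hours, because one shared concentration would confuse strength of stimulation with speed. A later peak would show a delay without explaining it. A very dilute compound may just bind or accumulate slowly, and the idea that a partly inhibited STING assembly slows some agonists is unproven.

Finally, I will write the sentence. If the shifts are alike, it gets one ratio for 8 to 24 hours. Otherwise it gets each ratio with its time, and neither is called the true one. Evidence on the size of this effect is thin, so I cannot borrow a correction factor. Today's draft will specify 24 hours and say that the gap could be very different at other times.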